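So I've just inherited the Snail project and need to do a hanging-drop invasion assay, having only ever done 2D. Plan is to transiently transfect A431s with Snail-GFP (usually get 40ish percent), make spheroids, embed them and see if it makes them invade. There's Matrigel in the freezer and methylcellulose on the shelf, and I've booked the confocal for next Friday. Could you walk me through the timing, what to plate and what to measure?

Transfect Monday, make drops Tuesday, embed Wednesday and image Friday, with GFP-only controls at similar efficiency throughout. Order rat-tail collagen I now, since A431s invade poorly in Matrigel alone.

Hang 20 µl drops of 1,000 cells in medium with 0.24% methylcellulose over PBS, 30 per condition. Make the 1.2% stock beforehand, as it dissolves overnight at 4 °C.

Embed in 2 mg/ml collagen, neutralized on ice, over a thin preset layer so spheroids don't reach the glass. Set for 30–45 minutes at 37 °C, add medium and take baseline images.

On Friday, take GFP and transmitted-light stacks of ten spheroids per condition. Compare escaped cell counts with the GFP-only spheroids, first in total, then for green and non-green cells separately. Don't use the non-green cells as your control: Snail cells might prompt them to leave, which could hide the effect or make Snail look inhibitory.

Snail may loosen aggregates, so transfer with cut tips. Include EGF-treated spheroids (20 ng/ml) as a likely positive control.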